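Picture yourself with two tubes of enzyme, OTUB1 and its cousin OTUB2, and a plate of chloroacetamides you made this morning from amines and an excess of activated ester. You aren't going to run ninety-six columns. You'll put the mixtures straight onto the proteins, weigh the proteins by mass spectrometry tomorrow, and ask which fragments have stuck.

Habit says to quench everything with hydroxylamine, but that goes into your assay too, and some proteins then lose their signal. Even cousins can respond differently, and we don't know why. So try each enzyme first, with and without hydroxylamine, for the whole incubation, and compare absolute intensities. Does the signal fall? Then skip the quench, provided a reagent-only blank leaves the protein mostly unmodified. If it doesn't, use less ester or purify. Keep those blanks in your screen, throw out anything that labels more than once, and believe a hit only after retesting it pure.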